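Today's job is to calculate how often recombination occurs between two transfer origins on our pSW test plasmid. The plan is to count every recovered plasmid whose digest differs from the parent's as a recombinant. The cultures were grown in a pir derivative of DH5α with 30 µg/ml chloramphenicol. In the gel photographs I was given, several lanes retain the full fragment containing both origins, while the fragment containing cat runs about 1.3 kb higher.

A quick tally would inflate the recombination frequency by counting plasmids whose origin fragment has not changed. The gain is in the backbone, and it matches IS10. Paired transfer origins can make these vectors susceptible, and ordinary chloramphenicol doses can then favour host IS10 inserted just before cat, presumably through improved resistance.

I will first amplify across the cat promoter and sequence, looking for the element between 9 bp direct repeats. If it is present, simply discarding those lanes will not rescue my estimate, because selection may already have shifted the proportions in each culture.

The real fix is to repeat from an unaffected clone with about 10 µg/ml in every plate and tube, after checking that this inhibits the empty host. I will limit passages and compare digests with the starting DNA, choosing enzymes that spare IS10 and scoring the two fragments separately.

The dose advice rests on little evidence. I can test it here by diluting cultures 1:1000 daily for six days at 10 and 40 µg/ml, digesting daily minipreps beside a stable control.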